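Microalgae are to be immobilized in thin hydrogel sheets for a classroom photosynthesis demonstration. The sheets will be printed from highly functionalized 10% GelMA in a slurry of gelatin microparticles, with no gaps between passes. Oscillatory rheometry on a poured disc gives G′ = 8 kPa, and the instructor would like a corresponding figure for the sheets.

A poured disc contains only ink. Printed ink probably also captures slurry, which melts to leave cavities even between touching passes. Expect roughly twice the swelling.

Doubled swelling halves polymer concentration, so concentration-squared scaling suggests 8/4 = 2 kPa. But that assumes a uniform network, whereas cavities interrupt the paths carrying load, and curing may also suffer.

The working relation is therefore empirical: printed G′ ≈ poured G′ / (15 to 20), or roughly 0.5 kPa, perhaps less. Its basis is narrow, so confirm it by measuring released, algae-laden sheets against poured ones.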